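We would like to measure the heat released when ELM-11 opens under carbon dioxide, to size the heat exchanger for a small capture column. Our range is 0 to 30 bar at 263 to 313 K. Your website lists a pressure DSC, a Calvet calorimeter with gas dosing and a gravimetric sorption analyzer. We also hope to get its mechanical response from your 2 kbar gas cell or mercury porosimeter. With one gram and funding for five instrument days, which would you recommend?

I'd use the Calvet calorimeter for four days and the gravimetric analyzer for one. The Calvet directly measures the net heat your exchanger must remove, which is the adsorption heat minus the energy spent opening the framework. The analyzer supplies the uptake.

1. Load about 300 mg in the Calvet and 50 mg in the analyzer. Activate both in place under vacuum at about 373 K overnight, since ELM-11 rehydrates in air, then cycle with CO2 until the response repeats.
2. Measure adsorption and desorption at 263, 298 and 313 K, allowing half a day for blanks to correct for gas compression heat.
3. Dose finely through the first gate, at roughly 0.3 bar at 273 K and 0.7 bar at 298 K. Expect around 3.5 mmol/g and on the order of 100 J/g. Look for a second step at much higher pressure, especially when cold.
4. Stop at about 24 bar at 263 K, because CO2 condenses near 26 bar.
5. Record buoyancy-corrected isotherms at matching temperatures, starting nearest your operating point.

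If the Calvet is booked, gravimetric gate pressures at three temperatures give a reasonable Clausius-Clapeyron estimate, though hysteresis limits its accuracy. The pressure DSC is better for quick screening, as dosing disturbs its baseline.

I'd skip both mechanical measurements. In the 2 kbar cell, gas can enter the framework and mix adsorption with compression. Hours at kilobar gas pressures might also alter the powder lastingly, so use a separate portion if you try it later. Mercury would mostly show powder packing and compression of the closed phase, and it contaminates the sample. Your column's main mechanical concern is the crystal swelling, roughly 30% at the first gate, which can break pellets and raise the pressure drop. Use the spare material to watch bed height and pressure drop over several CO2 cycles.

If the column will use pellets, send some in that form, because binder can smear the gate. For mixed feeds, check that the CO2 partial pressure still exceeds the gate pressure at the hottest point in the bed.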